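Can a substance added only to make up the numbers change an experiment? Sorbitol is used to set the osmolarity around isolated lymph vessels, yet it slows their spontaneous beating even when osmolarity is constant, possibly through its metabolism. The supposed control is already depressed. In general, a side activity that is negligible in traces can become substantial in bulk.

**Exercise**

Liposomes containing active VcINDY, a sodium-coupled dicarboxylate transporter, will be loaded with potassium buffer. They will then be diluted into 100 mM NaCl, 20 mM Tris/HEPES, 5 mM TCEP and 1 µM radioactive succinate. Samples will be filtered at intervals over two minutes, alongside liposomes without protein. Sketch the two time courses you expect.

**Solution**

Start with the ingredients assumed to do only one job, since a large excess magnifies anything else they do. TCEP, like sorbitol, is there to maintain conditions, and it exceeds the substrate 5,000-fold. Transport corresponds to the vessel's beating. The likely side activity here is binding: TCEP has three carboxylates on flexible arms, and the transporter appears to need just two, suitably spaced. Draw both curves nearly flat and close together. An unwary reader would call the protein inactive.

The analogy only raises the suspicion. It is a particular fact about VcINDY that 5 mM TCEP, though larger than succinate, stops uptake, while 0.5 mM TCEP and 5 mM β-mercaptoethanol do not. To obtain a rising curve, use either of those, or omit reductant if none is needed. Compare initial rates with an additive-free control at the same sodium, potassium and final pH. Before describing the inhibition as competitive, exclude acidification by TCEP hydrochloride and test whether extra succinate restores uptake.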